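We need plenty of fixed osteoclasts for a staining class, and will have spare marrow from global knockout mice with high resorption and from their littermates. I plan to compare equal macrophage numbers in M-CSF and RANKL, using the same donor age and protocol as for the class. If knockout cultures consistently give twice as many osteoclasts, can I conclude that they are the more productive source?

You are comparing cells from different backgrounds in one assay, and earlier conditions can leave a lasting mark. Seedlings that wait longer in assay wells later show weaker daily rhythms, though nobody knows why. In bone work, marrow from a globally deleted mouse can give extra osteoclasts even when deletion in culture has no detectable effect, so the increase may come wholly from its former surroundings.

That becomes an error when someone uses the result to say where the gene acts. You only need cells to stain, and your class cultures will have the same history as your trial cultures. Any boost from the animal is part of the yield you want to measure.

So yes, you can. Count TRAP-positive multinucleated cells per well, average by mouse, and use the source that gives more.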